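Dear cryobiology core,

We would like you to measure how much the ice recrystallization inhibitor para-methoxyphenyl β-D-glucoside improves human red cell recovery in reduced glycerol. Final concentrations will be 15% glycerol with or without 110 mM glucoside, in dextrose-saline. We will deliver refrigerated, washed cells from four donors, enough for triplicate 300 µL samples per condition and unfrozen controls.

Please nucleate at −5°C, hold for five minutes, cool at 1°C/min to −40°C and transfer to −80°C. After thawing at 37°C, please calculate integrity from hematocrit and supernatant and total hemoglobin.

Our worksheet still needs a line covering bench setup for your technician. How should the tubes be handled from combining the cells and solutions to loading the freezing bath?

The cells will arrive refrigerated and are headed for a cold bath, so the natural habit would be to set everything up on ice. Does either solute need time and warmth before freezing? Glycerol enters human red cells quickly, so I expect the control to be forgiving. The glucoside is much larger, and any entry or membrane association is likely to be slower, especially in the cold. If its protection depends on either, tubes kept on ice could bear an extra 110 mM of external solute with little benefit. I do not know that it must enter, but that handling risks making a useful additive look ineffective or even harmful. A long, warm exposure to an aromatic compound could stress membranes too, so I would keep the hold brief, with its exact length a practical judgment.

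For the worksheet, I would write: "Bring cells and solutions to room temperature and combine with gentle mixing. Hold for ten minutes at room temperature, off ice, then load directly into the bath at −5°C. Stagger additions so that every tube in both conditions, including the unfrozen controls, receives the same timed hold."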